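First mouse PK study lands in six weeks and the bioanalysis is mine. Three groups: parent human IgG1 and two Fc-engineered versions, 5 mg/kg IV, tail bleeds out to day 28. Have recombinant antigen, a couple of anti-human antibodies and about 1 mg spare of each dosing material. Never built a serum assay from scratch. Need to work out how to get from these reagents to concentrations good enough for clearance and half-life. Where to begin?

Begin with an antigen-capture ELISA with anti-human detection, reading each group against its own dosing material. One milligram of each is ample. Variants can give different signals once captured, even with matching affinities and parallel curves, so a shared standard could create a false difference in clearance.

1. In week one, choose the detector. It needs minimal mouse IgG cross-reactivity and similar responses to all three molecules. Anti-kappa, if appropriate, or anti-Fab avoids the engineered Fc. Order pooled serum from the study strain and make single-use stock aliquots now, checking each concentration by A280.

2. In week two, titrate antigen at 0.5 to 2 µg/mL against detector dilutions. Coat overnight, block with BSA, incubate samples and HRP detector for an hour each, and develop with TMB. Try standards from about 1 to 1,000 ng/mL with a four-parameter fit, keeping the usable range.

3. In week three, fix the dilutions. Start at a minimum of 1:100, keeping standards and further dilutions in 1% mouse serum. Expect roughly 100 µg/mL initially, so early samples need around 1:1,000 to 1:10,000.

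4. In weeks four and five, run low, middle and high QCs of each molecule, spiked into neat serum, on three days. Aim for accuracy and CV within 20%, or 25% at the quantification limits. Check dilution linearity from 150 µg/mL, six individual blank sera and three freeze-thaws. Keep week six spare.

5. For the study, request 10 µL serum at predose, 5 to 15 minutes, 6 hours and days 1, 3, 7, 14, 21 and 28, within your bleed limits. Run two dilutions in duplicate, keeping each animal on one plate. Require two thirds of QCs to pass, including half at each level.

6. Analyse each mouse non-compartmentally. Clearance is dose divided by AUC to infinity, and half-life needs at least three terminal points. Flag AUC extrapolation above 20%, which is likely with long-lived variants.

If the antigen coats poorly, or circulating target interferes, use two non-competing anti-human antibodies to measure total drug. A sudden drop after days 7 to 14 suggests anti-drug antibodies, so agree beforehand how you'll handle those points.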